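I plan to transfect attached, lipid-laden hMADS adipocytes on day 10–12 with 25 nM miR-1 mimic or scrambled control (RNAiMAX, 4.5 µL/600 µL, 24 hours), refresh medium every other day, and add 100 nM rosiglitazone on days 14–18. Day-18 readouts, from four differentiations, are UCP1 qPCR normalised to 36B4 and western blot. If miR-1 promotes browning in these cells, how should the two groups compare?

The miR-1 group should show more UCP1 mRNA relative to 36B4, and a stronger UCP1 band, than the scrambled group on day 18. Rosiglitazone will induce UCP1 in both, so look for an increase above an already induced control. The protein difference may be smaller because it lags the transcript.

One might wonder whether a single transfection of lipid-laden cells delivers enough mimic to last six to eight days. Adipocytes take up plasmids poorly, but small RNA duplexes enter much more readily, and 25 nM with that amount of RNAiMAX is a reasonable working dose. These cells have also stopped dividing, which removes the dilution that usually shortens a mimic's effect. Once loaded into Argonaute, the guide strand commonly stays active for a week or so, and medium changes won't remove it. Your timing therefore lets targets fall before rosiglitazone starts and should cover the browning period.

Calculate the mimic-to-scrambled ratio within each differentiation and test the four log ratios. A consistent rise in both readouts would support miR-1 enhancing rosiglitazone-induced browning.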